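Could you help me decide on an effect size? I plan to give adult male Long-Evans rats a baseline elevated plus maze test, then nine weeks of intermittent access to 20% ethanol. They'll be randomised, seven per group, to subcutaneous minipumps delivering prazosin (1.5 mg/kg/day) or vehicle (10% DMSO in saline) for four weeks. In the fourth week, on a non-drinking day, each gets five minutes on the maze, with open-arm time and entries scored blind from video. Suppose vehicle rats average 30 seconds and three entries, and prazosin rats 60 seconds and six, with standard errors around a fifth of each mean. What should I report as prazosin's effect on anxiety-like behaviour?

Open-arm scores depend partly on how much a rat moves, so the first thing to consider is whether prazosin could have changed activity. Your rats spend ten seconds per entry in both groups, so the extra time reflects extra visits, and general stimulation could produce that pattern. However, it would need to roughly double exploration. Prazosin blocks alpha-1 receptors and tends to leave movement unchanged or reduce it, especially given as a slow infusion for weeks. Any sedation would more likely hide some benefit, and sedated rats stalling on an open arm wouldn't explain twice as many entries. Closed-arm entries from your videos will provide an easy check.

Previous maze exposure can also reduce open-arm exploration and blunt anxiolytic effects. Here, though, about three months separate the tests and both groups share that history, so it is unlikely to create the difference.

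I would report an anxiolytic-like effect of 30 seconds more open-arm time, a doubling from 10% to 20% of the test. Standard errors of 6 and 12 seconds give a standard error for the difference of about 13 seconds, and a 95% confidence interval of roughly 0 to 60 seconds. The pooled standard deviation is about 25 seconds, giving Cohen's d of 1.2, or Hedges' g of 1.1. Add the three extra entries (interval roughly 0 to 6) as a closely related measure. This is a large but imprecise estimate of the overall treatment effect in ethanol-experienced rats, including any benefit that comes through reduced drinking.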